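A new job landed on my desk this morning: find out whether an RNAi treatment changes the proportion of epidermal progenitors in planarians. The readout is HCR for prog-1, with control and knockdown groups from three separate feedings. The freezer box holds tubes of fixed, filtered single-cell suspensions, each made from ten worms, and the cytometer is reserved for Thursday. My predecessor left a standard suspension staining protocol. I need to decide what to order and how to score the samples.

My first thought is whether I need DEEP-Clear S1. It matters when HCR has to light up cells inside a whole planarian. For that job, half an hour in S1 at 37°C after bleaching gives brighter cells and more even labeling through the body, while proteinase K does little beyond improving entry.

These tubes, though, contain separated cells. Each will be bathed directly in probe, wherever it once sat in the worm, and such cells stain well without S1. I have no reason to order it or to add a digestion.

I will use the inherited protocol as written, with equal cell numbers per tube, gentle spins between washes and one batch of hairpins for everything. A DNA stain will help me exclude debris, and I will gate out doublets. No-probe cells will establish background, and I will apply the same positive gate to both groups. For each tube I will divide prog-1-positive cells by all nucleated singlets, then compare knockdown with control within each feeding.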